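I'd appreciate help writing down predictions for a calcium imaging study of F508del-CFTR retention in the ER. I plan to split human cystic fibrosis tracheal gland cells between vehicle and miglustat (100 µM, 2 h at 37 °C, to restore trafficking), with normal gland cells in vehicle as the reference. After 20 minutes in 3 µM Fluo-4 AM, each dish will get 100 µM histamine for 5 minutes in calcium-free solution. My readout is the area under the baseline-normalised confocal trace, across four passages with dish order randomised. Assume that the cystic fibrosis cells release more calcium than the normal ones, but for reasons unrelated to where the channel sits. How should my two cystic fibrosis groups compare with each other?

Your two cystic fibrosis groups should give about the same area under the trace, and both should remain above the normal cells.

In calcium-free solution, the histamine response mainly reflects IP3-driven release from the ER. Miglustat should move some F508del-CFTR out of the ER, but on your assumption the excess release does not depend on the channel's location. Even successful rescue would leave its cause in place.

The groups could still separate if miglustat altered calcium handling directly, but that would require an appreciable change in store filling, histamine signalling or calcium clearance within two hours. Miglustat is an iminosugar that inhibits ER glucosidases and glucosylceramide synthase, with no obvious direct action on calcium pumps or release channels. Existing glycolipids and mature receptors generally turn over across many hours to days, so such a short treatment should leave them largely intact. A sizeable effect by that route is unlikely.

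I would write the prediction as: cystic fibrosis with miglustat ≈ cystic fibrosis with vehicle > normal with vehicle.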